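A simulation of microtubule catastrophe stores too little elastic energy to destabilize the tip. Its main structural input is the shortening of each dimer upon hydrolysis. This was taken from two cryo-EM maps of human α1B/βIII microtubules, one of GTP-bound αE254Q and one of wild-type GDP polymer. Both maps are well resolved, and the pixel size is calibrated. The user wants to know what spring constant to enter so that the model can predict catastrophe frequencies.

Revisit the shortening before changing the spring constant. Pure αE254Q probably shows only half the cap's expansion, about 1% instead of 2%. Harmonic energy scales with displacement squared, so this could make the stored energy roughly four times too small. The mutant also curves and assembles too readily, probably because the lattice amplifies a small perturbation repeated in every dimer. Obtain a new input from a mixed lattice.

1. Combine 2 µM αE254Q with 8 µM αE254N and 1 mM GTP. Keep Q in the minority, since curved growth returns above about 30%. Pure N is also unsuitable, as it grows slowly and binds EB3 in patches.
2. Grow from seeds at constant total tubulin with about 40 nM fluorescent EB3. Sample 5–30% Q closely, alongside both pure mutants and matching recombinant wild type.
3. Fit plus-end speed against Q fraction with a saturating exponential. Select the fraction that gives wild-type speed, straight growth and uniform decoration.
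4. Vary the concentration C and fit v = (8 nm/13)(kon·C − koff). Look for a wild-type kon, near 4 per µM per second at 30 °C.
5. Test properties you did not tune. Compare nucleation by turbidity, using the slope of inverse time to 10% of maximum against concentration. Require wild-type-like persistence length and mostly 13 protofilaments in glycerol-free buffer.
6. Pellet the polymer and verify its composition by mass spectrometry against known mixtures.
7. Reconstruct undecorated, 13-protofilament microtubules without symmetry, and subtract the GDP dimer rise. Omit EB3 here because it brings pure Q and the blend to the same spacing.

Rerun the simulation with this displacement. Label it as derived from a mimic and test how sensitive the predictions are to it, because the native cap has no high-resolution structure. Repeat the titration if the isotype, species or buffer changes.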